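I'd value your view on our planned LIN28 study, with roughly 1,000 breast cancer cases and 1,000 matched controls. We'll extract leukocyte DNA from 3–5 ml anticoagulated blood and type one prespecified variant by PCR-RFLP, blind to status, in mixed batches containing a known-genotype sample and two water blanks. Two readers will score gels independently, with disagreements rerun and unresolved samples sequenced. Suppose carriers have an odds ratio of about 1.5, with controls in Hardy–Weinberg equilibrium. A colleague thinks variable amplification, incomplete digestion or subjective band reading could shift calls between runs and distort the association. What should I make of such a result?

The genotype begins in leukocyte DNA, and a few millilitres of blood supply so many copies that extraction losses will not favour either allele. At PCR, poor yield or inhibitors usually give a weak or absent product, prompting a repeat. A variant under a primer could hide one allele, but frequent dropout would tend to produce a heterozygote deficit in controls. Stray template should show in the water blanks.

Digestion is the more vulnerable step. Product left uncut can make a cutting homozygote look heterozygous, and both readers could agree on that wrong call. The known-genotype sample reveals a failed batch provided it carries the cuttable allele, although it cannot reveal a single failed tube. Hardy–Weinberg agreement argues against gross error. At the gel, faint or ambiguous bands are caught by independent reading, reruns and sequencing.

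What matters in the final table is whether the remaining errors differ between groups. As a rough illustration, with 30% carriers among controls, an odds ratio of 1.5 means about 39% among cases. Creating that gap from nothing would require about 13% of non-carrier cases to be miscalled, with no such errors in controls. Mixed batches and blind scoring leave little route to that imbalance. By contrast, miscalling 5% of non-carriers in both groups would only reduce a true 1.5 to about 1.45.

The result should therefore be read as a credible, modest association, with a 95% interval of roughly 1.25 to 1.8 at that carrier frequency. The colleague's mechanisms exist, but in this design they would most likely weaken the association slightly and are very unlikely to have created it. The study can proceed as planned, with sequencing of a random subset if a measured error rate is wanted. Independent replication and fine-mapping would then address whether the variant is causal or marks a linked one.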